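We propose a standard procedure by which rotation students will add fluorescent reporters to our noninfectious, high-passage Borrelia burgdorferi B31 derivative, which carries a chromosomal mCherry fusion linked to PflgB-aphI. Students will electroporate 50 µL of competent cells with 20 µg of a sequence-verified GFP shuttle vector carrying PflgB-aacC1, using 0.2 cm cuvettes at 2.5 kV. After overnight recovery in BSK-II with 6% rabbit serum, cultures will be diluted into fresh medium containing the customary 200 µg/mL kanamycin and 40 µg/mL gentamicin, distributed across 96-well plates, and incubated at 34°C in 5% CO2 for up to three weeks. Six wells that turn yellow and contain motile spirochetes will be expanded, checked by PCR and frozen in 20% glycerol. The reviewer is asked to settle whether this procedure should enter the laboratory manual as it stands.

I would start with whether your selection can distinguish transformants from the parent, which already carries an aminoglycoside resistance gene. What would a plate look like if a student left out the DNA? It ought to stay red, but your procedure never tests that. If the parent grew even slowly, three weeks would give it time to produce yellow wells full of motile spirochetes, which are exactly your signs of success. PCR comes only after six wells have been chosen and expanded, and a few transformants could make a largely parental culture test positive.

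That shows the cost of a leaky selection without showing that yours leaks. The missing fact comes from a small body of experimental evidence, and the marker names would not tell you. Cells carrying PflgB-aphI can grow in 40 µg/mL gentamicin, and it takes about 80 µg/mL to stop them. Weak activity of the kanamycin enzyme on gentamicin is only a suspected explanation. Cells with aacC1 tolerate several times that dose, so you have room to raise it.

I would return the procedure for revision, specifying 200 µg/mL kanamycin with 160 µg/mL gentamicin. That twofold margin is a judgment, so validate it with your own parent before students use it. Electroporate cells without DNA, plate them at the same density, and require that no wells show growth over the whole incubation.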